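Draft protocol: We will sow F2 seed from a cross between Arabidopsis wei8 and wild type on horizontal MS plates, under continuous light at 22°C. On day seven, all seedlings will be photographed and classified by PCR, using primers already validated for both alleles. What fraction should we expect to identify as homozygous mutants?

Comments: Heterozygotes might be miscalled, but the validated primers detect both alleles.

Easy or simplified conditions can conceal a trait, as when mouse pups on clean bedding freeze, probably from unfamiliarity, and seem uninterested in their mother. Here too the mutants will probably look ordinary, whereas vertical plates with three dark and four light days expose their gravitropic and meristem defects, for reasons unknown.

Concealment would lower your count only if appearance decided the classification. You are reading DNA, which plate orientation cannot change, so proceed as drafted.

1. Grow the seedlings flat in light for seven days.
2. Genotype every seedling.
3. Expect about one quarter to be homozygous wei8, however normal their roots look.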